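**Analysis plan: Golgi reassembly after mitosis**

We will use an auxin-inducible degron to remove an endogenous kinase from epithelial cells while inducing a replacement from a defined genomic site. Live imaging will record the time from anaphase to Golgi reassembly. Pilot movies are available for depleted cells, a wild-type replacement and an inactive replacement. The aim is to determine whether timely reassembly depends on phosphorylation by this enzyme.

**Primary comparison.** Conclusions will rest on at least two inactive substitutions, each compared with wild type and an empty cassette. Rapid depletion cannot correct for a replacement that has lost more than catalysis. For example, PKCα D463N and D463H are both primed and inactive, but only D463H reproduces or amplifies wild-type behavior. Its ATP affinity is down roughly 100-fold, against more than 1,000-fold for D463N. We will avoid relying on a lysine mutant, whose priming may suffer.

**Nucleotide binding.** We will fit ATP and ADP affinities by microscale thermophoresis, with 50–100 nM labeled full-length protein in 10 mM MgCl₂ and a twofold series descending from millimolar nucleotide. Unsaturated curves will yield only lower bounds on Kd. Single-concentration thermal shifts will not count, since weak binders can also be stabilized.

**Occupancy.** We will tabulate [ATP]/([ATP] + Kd), assuming 2 mM ATP and no ADP competition.

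**Regulation.** Before scoring movies, we will rank mutants by their resemblance to wild type in phosphorylation, degradation and detergent partitioning after activation. The closest will carry the most weight.

**Outcome.** Reassembly times will be compared for all constructs within the same range of protein abundance.

**Decision rules.**

- If any inactive replacement rescues, we will call catalysis dispensable in this system. Effects exceeding wild type at endogenous abundance will be flagged as possible bypass.
- If none rescues and at least one is regulated almost normally, we will favor a catalytic requirement and test it by acute inhibition. ATP-competitive inhibitors also affect conformation, so this provides corroboration only.
- If only one mutant is usable and it fails, we will leave catalysis and conformation unresolved.

**Limitations.** The cellular precedent comes largely from one overexpressing glioma line, and other groups' findings are inconsistent. We will check whether affinity predicts behavior for our kinase, since that link is unproven.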